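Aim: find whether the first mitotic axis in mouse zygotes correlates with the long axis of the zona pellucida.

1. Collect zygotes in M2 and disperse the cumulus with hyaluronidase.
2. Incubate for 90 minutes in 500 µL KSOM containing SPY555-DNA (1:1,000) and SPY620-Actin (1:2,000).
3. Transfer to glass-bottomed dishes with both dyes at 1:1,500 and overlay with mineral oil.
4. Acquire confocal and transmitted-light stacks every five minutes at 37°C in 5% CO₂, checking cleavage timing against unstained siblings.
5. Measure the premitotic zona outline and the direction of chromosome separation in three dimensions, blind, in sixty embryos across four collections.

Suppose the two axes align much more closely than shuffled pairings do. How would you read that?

Gravity could produce some agreement by itself, since a slightly elongated embryo tends to settle with its long axis parallel to the glass. Poor axial resolution in transmitted light could add to that preference. However, shuffling preserves any shared tendency to lie flat, so this would not readily explain a large excess in the true pairings. Nearly spherical zonae will have uncertain long axes, but with blind measurement that should mostly weaken the association.

The actin probe deserves more thought. It is based on jasplakinolide, which stabilises filaments. Cultured somatic cells position their spindles largely through centrosomes and astral microtubules, whereas mouse zygotes lack centrioles and rely heavily on dynamic actin to centre the pronuclei and spindle. A dose tolerated by ordinary cells could therefore change spindle movement or cortical rounding, leaving the division more closely tied to the surrounding shape. Normal cleavage timing argues against serious dye toxicity or light damage, but an embryo can divide on schedule along an altered axis. Loss of dye into the oil would chiefly dim the signal and is unlikely to create alignment.

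There is also the question of cause. The zona may constrain the cell, which then divides along its own long axis, or both shapes may reflect an earlier asymmetry of the egg. Neither possibility undermines your aim, which is to establish a correlation.

I would read the result as good evidence that the axes are associated in these embryos, without claiming that the zona directs division. My one precaution is to score orientation in the unstained siblings too, using transmitted light and the line joining the daughter cells immediately after cleavage, and to compare it with the same measure in stained embryos. I think a probe artefact is fairly unlikely, and similar alignment in both groups would make me confident that the association is natural.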